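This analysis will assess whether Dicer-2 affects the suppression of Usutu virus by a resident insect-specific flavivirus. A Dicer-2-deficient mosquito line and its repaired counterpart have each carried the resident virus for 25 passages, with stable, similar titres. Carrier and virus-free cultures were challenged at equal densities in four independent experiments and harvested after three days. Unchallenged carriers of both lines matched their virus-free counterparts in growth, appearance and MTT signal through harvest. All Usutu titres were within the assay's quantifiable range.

The lines will be compared directly. Such comparisons become misleading when the first virus injures cells that lack RNA interference, particularly during acute infection, because failing cultures produce little challenge virus regardless of any exclusion mechanism. Here, both carrier lines grew normally and retained normal viability through harvest, so that explanation does not apply and no additional controls are planned.

1. Exclusion will be calculated for each line and experiment as log10(Usutu titre in previously virus-free cells / Usutu titre in carriers).
2. The deficient line's value will be subtracted from the repaired line's value within each experiment.
3. The mean difference will be reported with its 95% confidence interval, alongside each line's exclusion and recorded viability.

Greater exclusion in repaired cells will support a contribution from Dicer-2. Clear exclusion in deficient cells will indicate that at least part of the effect operates without it. A wide interval spanning zero will be described as inconclusive about the difference. Conclusions will apply to persistent infection with this virus pair in culture.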